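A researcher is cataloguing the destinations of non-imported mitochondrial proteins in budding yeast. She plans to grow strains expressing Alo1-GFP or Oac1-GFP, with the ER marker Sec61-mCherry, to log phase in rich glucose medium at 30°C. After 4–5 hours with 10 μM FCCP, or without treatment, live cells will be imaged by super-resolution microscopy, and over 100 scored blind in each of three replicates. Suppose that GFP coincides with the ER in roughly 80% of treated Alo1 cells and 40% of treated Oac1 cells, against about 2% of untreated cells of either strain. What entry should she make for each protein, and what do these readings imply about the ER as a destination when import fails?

Her treated and untreated cells differ in more than import, because FCCP also disturbs other proton gradients and energy supply, and the untreated control doesn't cancel those effects. To overturn the reading, however, that stress would have to send these proteins to the ER independently of import failure. Glucose-grown yeast can still make ATP by fermentation, and both proteins have hydrophobic segments that make the ER a natural alternative when mitochondrial delivery fails. A side effect is therefore the less likely explanation, though a genetic import block could confirm that.

Detection doesn't cancel perfectly either. FCCP fragments mitochondria, some of which lie beside the ER, but at super-resolution those puncta should rarely be mistaken for perinuclear and cortical Sec61 signal, let alone in 40–80% of cells. Differences in brightness between the fusions could affect their ranking, but not either rise from 2%.

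She should enter both as ER-localized after FCCP-induced import failure: Alo1 in about 80% of cells and Oac1 in about 40%, against about 2% untreated, noting any remaining mitochondrial signal. The ER is thus a destination for at least some non-imported mitochondrial proteins. These percentages count cells, so they don't establish what fraction of either protein arrives or whether it inserts into the membrane.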